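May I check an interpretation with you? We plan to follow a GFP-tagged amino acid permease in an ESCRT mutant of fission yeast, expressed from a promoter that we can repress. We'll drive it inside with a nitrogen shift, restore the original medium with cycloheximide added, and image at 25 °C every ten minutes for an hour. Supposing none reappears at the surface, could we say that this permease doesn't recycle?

Your claim would rest on an absence, seen only in cells whose protein synthesis has been stopped wholesale. A treatment meant just to isolate existing molecules can also change their traffic, and then a route that has been shut looks the same as one that never existed.

There is a precedent in budding yeast. The ESCRT mutant vps37Δ readily sends internalized Fur4, the uracil permease, back to the surface, yet in 0.1 mg/ml cycloheximide no return is detectable. The mechanism is unknown and the evidence is narrow, so for your organism and cargo this is only a suspicion. If it applies, though, you would be calling a recycling permease a non-recycling one. As planned, you could say only that it doesn't visibly return in the drug.

I'd measure recycling by promoter shutoff, and make cycloheximide a variable. First establish how long repression takes to stop production and let the last molecules reach the surface. Then internalize the permease, split the culture, and restore the medium with and without the drug, keeping the promoter off in both. Image at about 3, 10, 30 and 60 minutes, with uptake assays if possible. Return only in untreated cells would reveal a similar block. If neither half recovers, you can report no detectable recycling under those conditions, on the strength of the drug-free half.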